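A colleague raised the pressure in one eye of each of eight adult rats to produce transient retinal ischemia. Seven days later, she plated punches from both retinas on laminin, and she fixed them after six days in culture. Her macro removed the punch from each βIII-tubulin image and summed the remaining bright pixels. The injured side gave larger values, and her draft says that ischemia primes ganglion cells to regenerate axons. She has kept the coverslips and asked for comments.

Summing tubulin pixels is what nearly everyone would try first, but it treats every labeled structure as an axon. Ischemia sends more Müller cells and astrocytes out onto the laminin, and some express βIII-tubulin. Her macro could return larger values with no additional axon growth. The claim needs a count of GFAP-negative axons, obtained as follows.

1. She should add GFAP and nuclear stains, then image the full perimeter of equally sized punches.
2. She should accept only thin, continuous fibers that have tubulin and lack GFAP. Broad, star-shaped glia with tubulin around the nucleus are easy to spot, but elongated glial processes anchored in the punch often show no nucleus and can pass for axons.
3. Wherever the labels overlap, she should examine confocal sections. Blanking all GFAP-positive pixels would discard axons traveling along glia, particularly on the injured side.
4. Blind to eye, she should count axons crossing a line 200 µm from the punch edge, still requiring each to be GFAP-negative.
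5. She should report migration as outside GFAP area divided by punch area, and tally double-positive cells separately.
6. Because outgrowth varies widely, she should average about five to eight attached punches per retina and compare eyes within each rat.

The glial share of tubulin area is not well established, so she must estimate it herself. She can divide the signal into axonal, glial and ambiguous portions, then compare axonal area with and without the ambiguous portion. If the difference survives both ways and the crossings agree, she has support for greater regrowth, which can well accompany glial migration.

For now, the draft should say that βIII-tubulin-positive area increased and may reflect axons, glia, or both. Even confirmed growth in culture would not establish regeneration in the living rat.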